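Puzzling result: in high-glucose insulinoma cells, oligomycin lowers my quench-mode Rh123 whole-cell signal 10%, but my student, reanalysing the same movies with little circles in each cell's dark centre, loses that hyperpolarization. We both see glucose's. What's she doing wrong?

Probably nothing, and her result is likely the more accurate one. The dark centre is the nucleus, where dye equilibrates with the cytosol. Real hyperpolarization pulls dye from that pool into mitochondria, so her circles should dim, as they do with glucose. Most of your whole-cell signal comes from the quenched dye inside mitochondria, whose brightness is assumed to stay constant. Oligomycin can dim it with little change in potential, possibly by altering matrix structure. In high glucose, there may be little hyperpolarization left to gain.

You can separate the main possibilities using the movies you have. Plot both measurements for the same cells, with identical background subtraction and baseline normalization, and compare each oligomycin step with its own glucose step. If mitochondria are resolved, spatially high-pass filter a copy to follow their fluorescence separately.

- A change in mitochondrial quenching is likeliest. Her trace will show a clean glucose response and then stay flat, while the mitochondrial signal falls. Shorter or rounder mitochondria after oligomycin would support this. In that case, adopt her method.
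- Her signal could be too close to background to fall further. Check that it remains well above a cell-free area in high glucose and that the noise is small enough to reveal the expected step. If not, average more cells, and use binning or longer exposures next time.
- Her circles could be catching mitochondrial light as cells move or round up, masking a fall. Overlay the regions on the movies or on a maximum projection of the filtered series over time. Shrink or track any that touch mitochondria, then remeasure in the unfiltered images.

If it remains unclear, repeat with non-quench TMRM at about 10 nM, fully equilibrated and present in every solution. Include a plasma membrane potential indicator, because glucose and oligomycin both change that potential in these cells, which affects TMRM uptake. Finish with FCCP for a depolarized reference.

For now, you can report the glucose hyperpolarization, since both analyses support it. I wouldn't call the 10% drop hyperpolarization or use it as a maximum for scaling, as that would understate the glucose response.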